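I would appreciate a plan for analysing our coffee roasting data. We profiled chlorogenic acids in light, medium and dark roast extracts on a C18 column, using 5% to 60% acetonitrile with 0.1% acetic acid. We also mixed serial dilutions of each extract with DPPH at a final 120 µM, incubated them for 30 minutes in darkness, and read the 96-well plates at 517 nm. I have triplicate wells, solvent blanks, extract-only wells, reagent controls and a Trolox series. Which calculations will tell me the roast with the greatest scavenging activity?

You can use the standard plate calculation. DPPH concentration needs special attention when the reaction mixture is injected into a water-rich reversed-phase gradient, because the separation reduces some of the radical before it reaches the detector. In that design, you would inject a series of DPPH solutions and choose a concentration on the plateau of the radical/DPPH-H ratio. Your radical was measured directly in the wells, so that loss cannot have occurred. Keep your 120 µM data. The acetic acid is also no concern, since it was only in the profiling eluent.

1. Subtract the solvent blank from the reagent controls on each plate to obtain the control absorbance.
2. Subtract the matching extract-only reading from each reaction well. Brown coffee pigments absorb at 517 nm and would otherwise make scavenging look weaker.
3. Calculate inhibition as 100 × (control absorbance − corrected sample absorbance)/control absorbance.
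4. Check that the triplicates agree and that the controls lie within the reader's linear range, then average the wells for each dilution.
5. Plot inhibition against the logarithm of final extract concentration and fit a dose–response curve. Read off the concentration giving 50% inhibition, the IC50. If your dilutions do not bracket that point, extend the series.
6. Treat Trolox in the same way. Dividing its IC50 by the extract's IC50, in the same mass units, expresses activity relative to Trolox.
7. Rank the roasts, with the lowest IC50 indicating the greatest activity. Base uncertainty on independently prepared extracts if you have them, because replicate wells mainly reflect pipetting and reading error.
8. Report the DPPH concentration, solvent and incubation time, since IC50 depends on all three.

Present the chlorogenic acid profiles beside this ranking. The two need not follow the same order, because compounds formed during roasting also scavenge DPPH.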